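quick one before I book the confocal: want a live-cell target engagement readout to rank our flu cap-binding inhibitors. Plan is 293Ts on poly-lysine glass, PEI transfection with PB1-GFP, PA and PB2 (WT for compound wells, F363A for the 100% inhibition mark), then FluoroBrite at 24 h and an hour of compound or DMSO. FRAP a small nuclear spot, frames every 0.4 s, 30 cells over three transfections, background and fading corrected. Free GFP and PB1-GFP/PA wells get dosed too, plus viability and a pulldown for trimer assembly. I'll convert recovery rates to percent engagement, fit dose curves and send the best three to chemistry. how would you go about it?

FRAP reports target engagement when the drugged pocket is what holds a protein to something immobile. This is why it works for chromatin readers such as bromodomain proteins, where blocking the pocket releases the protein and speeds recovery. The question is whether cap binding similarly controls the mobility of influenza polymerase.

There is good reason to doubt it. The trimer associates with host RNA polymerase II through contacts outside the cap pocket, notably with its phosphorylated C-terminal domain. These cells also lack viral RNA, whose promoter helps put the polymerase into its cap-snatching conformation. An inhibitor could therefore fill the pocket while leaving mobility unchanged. What, then, would it mean if F363A recovered much faster? Replacing an aromatic residue can disturb the surrounding domain as well as remove a cap contact. If that also weakened association with Pol II, the mutant would run free for a reason that a pocket-filling drug need not reproduce. You would see a convincing window, yet a saturating inhibitor could score near zero, while a compound that disturbed Pol II could rank first.

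Your controls would not expose this. The pulldown shows that the three viral subunits assemble, which says nothing about their host partners, and free GFP and the dimer can miss effects specific to the trimer. Even confirming lost cap binding would leave a second defect possible.

I would drop F363A as the 100% mark and validate the readout before booking the dose series. Find a mutant that fails a direct cap-binding test in your hands but, in the PB1 pulldown, brings down as much endogenous serine-5-phosphorylated Pol II per trimer as wild type. Use FRAP only if that mutant clearly moves faster. If it moves normally, or none qualifies, rank the compounds by a direct engagement assay such as cellular thermal shift.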